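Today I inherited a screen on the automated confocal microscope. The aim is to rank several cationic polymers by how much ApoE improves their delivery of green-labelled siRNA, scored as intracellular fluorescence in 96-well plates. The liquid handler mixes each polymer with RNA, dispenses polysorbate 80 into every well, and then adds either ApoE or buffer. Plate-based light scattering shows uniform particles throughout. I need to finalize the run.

The dispensing program needs changing before I image anything. These carriers are electrostatic polyplexes, and polysorbate can shut down their uptake even when they look intact and capture more ApoE. With surfactant in every well, I could end up ranking background against background. Using a microscope does nothing to prevent that.

I will delete that addition from the main screen. Complexes will form for 30 minutes in 10 mM HEPES, pH 7.2, then stand for an hour at room temperature with either 12.5 µg/mL ApoE or an equal volume of buffer. After 24 hours on cells in serum-free medium, I will quench outside fluorescence with trypan blue and image them live. Free siRNA wells will define the baseline.

Since few polymers have been examined for this effect, each of mine also gets a polysorbate-only well to show whether it is susceptible.

My guess is that ApoE will barely lift PEI and will do more for the hydrophobic candidates. I will shortlist by internal signal, titrate ApoE on those hits, and require knockdown before calling any of them successful.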